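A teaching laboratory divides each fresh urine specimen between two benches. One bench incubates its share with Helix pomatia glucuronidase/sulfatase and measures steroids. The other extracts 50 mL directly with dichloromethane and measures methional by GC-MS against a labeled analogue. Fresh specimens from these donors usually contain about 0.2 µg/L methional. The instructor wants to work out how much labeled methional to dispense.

Analyte and label suffer essentially equal extraction losses, so their response-corrected signal ratio is R = CV/m, for concentration C, volume V and spike mass m. Setting R = 1 gives m = CV.

In urine digested with snail enzyme, C would need multiplying by roughly ten, since methional rises despite lacking an obvious conjugation site. Here, however, only the steroid portion meets the enzyme, so the fresh concentration applies directly.

Dispense 0.2 ng/mL × 50 mL = 10 ng, and calibrate as usual from R = 0.2 to 5.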